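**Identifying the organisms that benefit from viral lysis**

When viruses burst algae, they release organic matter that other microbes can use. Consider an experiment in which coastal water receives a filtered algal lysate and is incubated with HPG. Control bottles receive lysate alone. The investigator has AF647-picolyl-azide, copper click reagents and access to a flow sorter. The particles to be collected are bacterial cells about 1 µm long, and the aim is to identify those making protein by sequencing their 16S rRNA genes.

The choice of labeling conditions depends on what must be detected. Free virions offer few sites for dye attachment and lie at the edge of a cytometer's sensitivity. Sorting them can call for roughly six hours of reaction under argon, using 0.1 µM dye and generous amounts of catalyst and protective reagents. Here the objects being sorted are whole bacteria, which contain vastly more protein. The ordinary 30-minute reaction is therefore appropriate, and the work proceeds as follows.

1. Collect the cells from the HPG and control bottles and wash them in filtered buffer to remove unincorporated HPG. If they must be preserved, use a treatment compatible with later PCR.
2. Prepare a standard cocktail for cells. Typical final concentrations are 0.1 mM CuSO₄, 0.5 mM THPTA, 5 mM aminoguanidine, 5 mM freshly dissolved sodium ascorbate and 1–5 µM azide dye. Combine the copper and ligand before adding them to the sample.
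3. Incubate all tubes for 30 minutes at room temperature, capped and protected from light. Argon purging is not normally needed.
4. Wash the cells three times to remove free dye, then counterstain their DNA.
5. Locate the cells by scatter and DNA fluorescence. Place the AF647 threshold using the clicked control, which reveals both nonspecific staining and any chlorophyll fluorescence in that channel.
6. Sort the positive cells and inspect a few by microscopy to confirm that they carry both stains. Collect a sample of all DNA-positive cells as a reference.
7. Extract DNA from both fractions, then amplify and sequence the 16S rRNA genes.

A population clearly brighter than the control confirms that labeling was sufficient. The viral origin of the lysate has no bearing on the reaction time, because the sorter never needs to detect the viruses themselves.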